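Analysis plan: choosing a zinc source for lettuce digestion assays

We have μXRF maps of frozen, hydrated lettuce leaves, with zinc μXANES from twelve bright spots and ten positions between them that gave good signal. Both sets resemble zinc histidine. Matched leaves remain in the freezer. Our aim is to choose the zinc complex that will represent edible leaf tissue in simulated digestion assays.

The choice will rest on bulk XANES, because the whole leaf is eaten. Positions with good signal may be moderately enriched, so their agreement with the bright spots cannot characterize dilute tissue. That tissue could hold most of the zinc, bound to another ligand.

1. We will measure matched leaves intact and frozen with a broad beam, since fresh grinding can mix zinc with vacuolar acids.
2. We will place all microbeam points on the intensity histogram, allowing for thickness. Dividing the background-subtracted counts in their intensity range by the map total will give the share of zinc they represent.
3. We will fit all spectra with identical standards and calibration, check coordination by EXAFS, and test whether mixed microbeam spectra reproduce the bulk.

If they do, we will use zinc histidine. Otherwise, we will check preparation and then follow the bulk composition. Evidence for such mismatches is limited, so we assume no particular outcome. Without bulk data, we will record leaf speciation as undetermined and assay several complexes.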